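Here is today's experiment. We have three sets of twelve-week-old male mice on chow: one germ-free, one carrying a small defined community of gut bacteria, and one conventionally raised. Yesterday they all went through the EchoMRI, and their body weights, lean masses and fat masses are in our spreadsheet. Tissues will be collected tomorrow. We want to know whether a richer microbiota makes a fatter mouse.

Your answer should come from fat that you cut out and weigh. A germ-free mouse carries roughly three grams of caecum, about as much as all its fat, and the machine seems to call those contents sometimes water and sometimes fat. Anything from a sliver to around half of the reading may be spurious. Equal numbers could therefore be hiding leaner germ-free mice.

Could you take the caecum off the body weight? The grams of fat would still be wrong. Could you cut it out and scan again? That can raise the reading in conventional animals, so you have swapped errors.

Tomorrow, then, work in pairs. One of you weighs the mouse, then removes and weighs the full caecum, because it gives the group away. The other, blinded, weighs interscapular brown, inguinal white and visceral white fat, always cutting to the same landmarks. For each depot, fit mass = intercept + group effect + slope × live lean mass, and report it as an index of adiposity.

This advice has not been verified against carcass chemistry. Graph scanned fat against total depot weight yourselves, looking for higher or more scattered germ-free values.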